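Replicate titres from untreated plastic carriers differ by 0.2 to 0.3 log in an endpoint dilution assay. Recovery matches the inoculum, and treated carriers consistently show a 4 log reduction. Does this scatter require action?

No. A spread of 0.2 to 0.3 log is normal for an endpoint dilution assay. With tenfold dilutions, one well changing from negative to positive moves a Spearman-Kärber titre by 0.25 log with four wells per dilution, or 0.125 log with eight, so your replicates differ by only a well or two. Recovery matches the inoculum, and a consistent 4 log reduction is far larger than the scatter.

Carry on with the method as it is. Subtract the mean log titre of the treated carriers from that of the untreated carriers at the same contact time, and report it with the number of replicates and a standard deviation or confidence interval. If the treated carriers yield no detectable virus, give the reduction as "at least" the value set by your detection limit.

Extra precision would matter only if you had to clear a pass mark of exactly 4 log or rank very similar treatments, in which case use more carriers and more wells per dilution. Otherwise, keep a running chart of control titres, and investigate only if they drift or the spread regularly exceeds about 0.5 log.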